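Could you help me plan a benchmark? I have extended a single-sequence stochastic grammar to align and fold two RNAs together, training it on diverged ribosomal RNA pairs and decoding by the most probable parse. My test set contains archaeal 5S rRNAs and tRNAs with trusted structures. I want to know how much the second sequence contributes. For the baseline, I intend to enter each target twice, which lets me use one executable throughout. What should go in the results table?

Most people would start with that duplicate input, see that sensitivity matches the parent grammar, and accept the baseline. However, removing covariation does not make the partner neutral. Training on diverged homologs can teach a model that conserved positions tend to pair. A duplicate is conserved everywhere, loops included, so it can attract extra pairs with no net gain in correct ones. Expect similar sensitivity but positive predictive value (PPV) lower by up to about ten points. That baseline would exaggerate the benefit of a homolog.

Build the table this way.

1. Train the parent and pairwise grammars on the same structures.

2. Give each family three rows: target alone, target with itself, and target with a homolog of about 55–80% identity. Score only the target's structure. The first row is your baseline, and the second is a control.

3. Include columns for sensitivity (correct/reference pairs), PPV (correct/predicted pairs), and sensitivity/PPV, which counts predicted pairs per reference pair. A higher ratio in the second row with level sensitivity shows overcalling. A large sensitivity drop should send you looking for a bug.

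4. From your emissions, calculate P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]. A value above one suggests that identity rewards pairing, though transitions also contribute.

5. Add partners across a wider identity range and bin the scores to find where your model helps. Expect little sensitivity gain above 90% or below 25%.

6. For later predictions, use partners from the useful range, and fold the target alone when only exact copies exist.

The expected penalty rests on one grammar and two short RNA families, and the conservation explanation has not been tested separately. Your first two rows will show how far it applies to your model.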